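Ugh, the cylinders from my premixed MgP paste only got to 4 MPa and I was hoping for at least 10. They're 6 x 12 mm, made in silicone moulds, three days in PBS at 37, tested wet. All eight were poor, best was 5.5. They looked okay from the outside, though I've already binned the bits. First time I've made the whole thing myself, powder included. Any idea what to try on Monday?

My best bet is that the cores hadn't set. Premixed paste needs water to diffuse in, and silicone blocks everything but the exposed ends. On Monday, cast a fresh set, demould half as soon as they can be handled, and leave the rest in their moulds. Use plenty of PBS, changed daily, then test at three and seven days.

Split one from each group on day three and scratch the centre.

- A soft or greasy core means too little water got in, so demould earlier or use perforated moulds, and soak for longer.
- Uniformly chalky material points to the powder, my next suspect with a first batch. Check the weighing, salt hydrates and firing record, then run XRD. Remake it if the phases are wrong, but remill only if it is coarser than your protocol specifies. In glycerol-based struvite pastes, going finer can give the lower hydrate dittmarite with no extra reaction, probably because fines restrict water entry.
- Hard cement with holes means trapped air, so centrifuge the paste briefly and fill from the bottom up. Check the powder-to-carrier ratio too, since excess carrier leaves pores too fine to see.

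If you can borrow some proven powder, run it alongside, as that separates a powder problem from a processing one. Grind the ends parallel before testing and keep the fragments for XRD. If the borrowed powder also gives 4 MPa, check whether your 10 MPa target came from dry specimens, which are usually stronger.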